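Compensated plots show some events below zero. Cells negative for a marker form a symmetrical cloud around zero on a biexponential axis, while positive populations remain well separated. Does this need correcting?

No, this is what properly compensated data should look like. Compensation subtracts the estimated spillover from each event, and because every measurement contains noise, cells with little true signal land slightly above or below zero. The biexponential axis simply shows values that a log axis would pile up against the edge.

The width of the cloud reflects background noise and spreading from other fluorochromes, so it often widens in cells that are bright in another channel. Adjusting compensation cannot remove that spread, and nudging the matrix to lift events above zero would introduce an error. Since your positives are well separated, it is not costing you useful resolution.

Keep the negative events inside your gates, as clipping them biases both percentages and intensities. Report median fluorescence rather than the geometric mean, which cannot handle zero or negative values. If the cloud looks squashed or artificially split around zero, adjust the width of the linear region and use the same setting across samples. This changes only the display. For any dim marker you add later, a fluorescence-minus-one control will help place the gate.

You would only need to revisit compensation if a population curved or slanted steadily below zero as another marker became brighter, which suggests overcompensation. In that case, check that the single-stain control's positive and negative populations have matching medians in the affected channel. With the symmetrical cloud you describe, you can carry on with the analysis.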